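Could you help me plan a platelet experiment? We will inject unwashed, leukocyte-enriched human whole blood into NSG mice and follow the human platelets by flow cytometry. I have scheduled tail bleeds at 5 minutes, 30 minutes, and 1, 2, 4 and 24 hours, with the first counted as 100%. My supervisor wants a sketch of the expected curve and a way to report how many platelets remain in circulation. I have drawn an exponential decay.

Human cells begin leaving an NSG mouse's circulation before a 5-minute bleed can be taken. With your product, that sample falls in a trough, and cells then appear to return from sequestration. This applies to platelets as well as red cells.

Redraw your sketch so that it starts at 100%, climbs above it over the first few hours, and falls later. Leave out any opening dip, because the drop happens before your first point. The size of the rise varies too much to promise a peak height.

To find out how much of the dose is circulating, follow these steps.

1. Give equal doses to mice of similar weight, because clearance appears to be saturable.
2. Add about 20 µl of washed fluorescent mouse red cells to each dose. Confirm that they fluoresce, since some GFP strains label only nucleated cells.
3. Measure the ratio of human platelets to tracer cells before injection, using cytometer settings that capture both.
4. Run a pilot with closely spaced bleeds from 1 minute to locate the trough.
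5. Fix one baseline time for all mice, ideally 2–3 minutes, and keep your later bleeds.
6. At each time, divide the platelet-to-tracer ratio in blood by the injected ratio. Report this recovery beside the raw and baseline-normalized frequencies.
7. Check that the tracer holds steady. If it does, a rise points to returning platelets rather than sampling error.
8. Compare any fitted half-life with the time at which the measurements actually cross 50%.

Step 6 matters most for your report, because dividing by the first bleed conceals everything lost before it. Keep the preparation consistent too, as washing weakens the rebound. The evidence for this pattern is limited and the mechanism is inferred, so let your pilot confirm it in your own colony.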